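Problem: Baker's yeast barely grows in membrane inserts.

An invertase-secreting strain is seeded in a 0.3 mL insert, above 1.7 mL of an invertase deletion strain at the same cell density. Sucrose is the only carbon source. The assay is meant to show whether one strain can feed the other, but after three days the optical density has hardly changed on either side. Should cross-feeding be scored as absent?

Not yet. Non-producers may be draining the sugar that producers need to multiply. Sugar crosses the membrane, so count both compartments: f = DnVn / (DnVn + DpVp), where D is starting density, V is volume, n means non-producers and p means producers. Here f is 0.85. In Bacillus living on protein, about 0.8 can halt measurable growth of both strains.

Move the producers to the large well, making f 0.15. Because this also changes position, follow up in one fixed layout with several inoculum ratios and sucrose concentrations. Record total yield and non-producer fitness, which is final fraction divided by initial fraction.

Include producers facing cell-free medium. Better growth there points to suppression by their neighbours rather than dilution. Repeat the pairings on glucose, where both strains should grow.

Findings differ among labs and organisms, so check the threshold in your yeast. Some fungal mixtures catch up days later or even outyield pure producers. Read every mixture until it plateaus, even if the controls have finished.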